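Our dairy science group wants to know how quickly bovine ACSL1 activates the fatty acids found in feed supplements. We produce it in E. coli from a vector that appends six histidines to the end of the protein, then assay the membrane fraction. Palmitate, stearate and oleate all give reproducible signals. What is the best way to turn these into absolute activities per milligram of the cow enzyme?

Make a version with the histidines at the N-terminus and nothing after the last bovine residue, and compare it with untagged ACSL1 before quoting absolute activities. A brief C-terminal addition can make the related human ACSL6 roughly ten times less active than its N-tagged equivalent, and mouse ACSL1 may be sensitive too. Reproducibility won't expose this, since a hampered enzyme can be perfectly consistent.

Whether cattle ACSL1 suffers is something you must measure, particularly as different groups' findings conflict. Include your present clone, and don't borrow the human factor as a correction.

Keep all three proteins full length and produce them in different cultures, with empty vector as a fourth. Probe them with one antibody recognizing bovine ACSL1, counting any dimer along with the monomer. For each fatty acid, hold Triton X-100 around 0.1 mM, tune ATP within 1–20 mM, and stop before 20% is converted. Specific activity equals the sample rate minus the empty-vector rate, all divided by milligrams of ACSL1. Fit the concentration curves, and rely on the untagged enzyme if either tag shifts them.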